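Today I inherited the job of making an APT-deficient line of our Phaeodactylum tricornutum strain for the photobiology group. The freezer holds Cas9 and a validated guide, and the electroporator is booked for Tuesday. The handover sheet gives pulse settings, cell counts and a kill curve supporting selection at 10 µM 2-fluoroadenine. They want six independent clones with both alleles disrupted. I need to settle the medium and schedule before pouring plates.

Freshly edited APT knockouts are recovered substantially better when the drug plates contain adenine. I would not have guessed that from the pathway, because these cells make their own purines and have lost the salvage enzyme. Adenine even harms the parent strain. Still, neither point predicts how new mutants fare on selection, and the drug continues to exclude unedited cells.

I will therefore pour half-salinity L1 agar with 1.53 mg/L 2-fluoroadenine and 5 mg/L adenine free base. Tuesday's cells can rest without selection until Thursday while their leftover APT protein declines. Then I will plate everything at several densities, wait at least two weeks, restreak, and genotype both alleles.

The size of the benefit is not well established, so half of my first reaction will go on drug alone, with a guide-free sample on each medium. For each, I will multiply colonies by the fraction confirmed as edited and divide by cells plated. My viability check belongs on plain agar, and the parent stock stays in its usual medium.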